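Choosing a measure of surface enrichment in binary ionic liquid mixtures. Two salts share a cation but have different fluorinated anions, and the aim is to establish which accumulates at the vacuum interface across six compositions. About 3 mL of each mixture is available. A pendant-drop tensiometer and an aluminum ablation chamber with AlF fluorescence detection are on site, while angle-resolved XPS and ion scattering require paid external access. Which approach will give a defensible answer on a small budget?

Use the tensiometer for all six mixtures and both pure salts. Dry them under vacuum, measure densities, and run about five drops each at fixed temperature under dry gas. Negative deviation from linear mixing supports enrichment of the salt with lower surface tension, and a Butler model fit estimates how much.

That evidence is indirect, and weak if the pure values differ by only 1 to 2 mN/m. Spend your budget on angle-resolved XPS of two or three mixtures, including one dilute in the suspected enriched anion. Provided the anions have distinguishable peaks, this tests enrichment under vacuum and also reveals silicone contamination.

AlF yields are ambiguous because both anions supply fluorine, and their responses can differ tenfold at similar exposure. You would need to calibrate with both pure salts, and even then the plume probably samples below the outer layer. Ion scattering is worth paying for only if you need the outermost atomic layer.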